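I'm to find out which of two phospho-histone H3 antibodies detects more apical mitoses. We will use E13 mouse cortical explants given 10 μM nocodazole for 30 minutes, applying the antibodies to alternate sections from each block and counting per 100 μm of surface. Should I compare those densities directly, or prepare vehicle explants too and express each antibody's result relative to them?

I'd be dividing by a length the drug can alter, and shifting divisors can invent differences. Urine signals that stay constant seem to climb when divided by an overall concentration that drinking has lowered. Nocodazole can stretch the apical surface 1.2–1.3-fold, reducing density about 20%. Labs disagree, so anyone estimating the drug's effect should measure that stretch and multiply by it.

To mislead me, though, stretching would have to differ between antibodies. Alternate sections share whatever expansion preceded fixation, so it cancels from their ratio. Normalising to vehicle could cancel the very sensitivity difference I want. I'll compare raw densities, paired by explant.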